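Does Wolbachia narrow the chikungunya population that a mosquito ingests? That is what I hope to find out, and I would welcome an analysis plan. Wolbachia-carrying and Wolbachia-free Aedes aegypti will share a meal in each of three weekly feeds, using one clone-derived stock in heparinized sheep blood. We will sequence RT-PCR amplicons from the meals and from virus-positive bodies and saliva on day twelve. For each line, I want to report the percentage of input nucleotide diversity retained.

Hold off on calculating percentages until you have compared the full substitution spectrum of each week's meal with those of the other meals and the mosquitoes. With your virus, blood and sequencing approach, a batch can return excess low-frequency G>U calls and three to four times the nucleotide diversity of an equivalent batch. Bodies and saliva at day twelve do not share the excess. A mosquito that kept all its input diversity could thus seem to retain only a quarter to a third. Sharing a meal would give both lines the same wrong denominator.

Begin by sequencing the meals in the same run as the mosquito samples. Draw reads to an equal depth and use one variant-calling setup, with no base change excluded.

Next, make a table with a row for each sample and a column for each of the twelve substitutions. Fill it with the number of calls per covered site of the original base, and look down the G>U column. Similarly low values mean that all three meals can stand. A meal with a markedly high value is a doubtful baseline. You need this table even if you avoid acoustic shearing or see steady Shannon entropy, since neither rules out the excess.

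If a week's meal is doubtful, there is no guaranteed repair. I would first borrow the baseline from an unaffected week, as the stock is the same. You could also sequence the stock and use it if its row looks normal.

If nothing passes, try taking G>U calls in the affected frequency range out of meals, bodies and saliva together. Real G>U variants in that range, including any generated in either mosquito line, will disappear with them, so keep the unfiltered results too.

Finally, calculate retention as 100 times mosquito diversity divided by baseline diversity, and compare the lines within each week. If you had to filter, publish both sets of percentages and attribute narrowing to Wolbachia only where both support it.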